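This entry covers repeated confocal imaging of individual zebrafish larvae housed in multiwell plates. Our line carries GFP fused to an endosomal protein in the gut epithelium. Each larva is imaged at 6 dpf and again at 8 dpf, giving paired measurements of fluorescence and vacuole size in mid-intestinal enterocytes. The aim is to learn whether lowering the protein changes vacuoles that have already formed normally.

1. After baseline imaging, add ordinary translation-blocking morpholino to the fish water at 20 µM, or 20 nmol per 1 ml well. These enterocytes drink luminal contents, and enough oligo gets beyond their endosomes to act without gavage or a carrier. Egg injection would disturb the baseline and largely wear off before imaging.
2. Use untagged oligo, since fluorescein would conceal any loss of GFP. Assign sibling wells to a matched control.
3. Maintain the bath until the final session. Twenty-four hours is the usual lead time, but stable proteins need about 48.
4. In separate wells, map uptake with fluorescein-tagged oligo. Draw measurement regions within that segment only, because knockdown cannot be assumed elsewhere.
5. Calculate corrected fluorescence as integrated density − (area × mean background), then compare each larva's change with the controls. Expect dimming rather than disappearance. Residual protein may keep vacuoles normal.
6. Include an anti-GFP oligo as a positive control, an independent oligo against the target, and several concentrations. The method has had little testing, so each new target needs validation.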